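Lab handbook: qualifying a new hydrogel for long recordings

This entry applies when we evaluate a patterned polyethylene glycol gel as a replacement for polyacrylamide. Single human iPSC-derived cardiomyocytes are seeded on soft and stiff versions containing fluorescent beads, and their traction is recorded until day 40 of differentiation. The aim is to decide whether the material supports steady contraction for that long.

1. Purify on days 12 to 16 using glucose-free RPMI 1640 supplemented with glutamine, B27 with insulin and 4 mM sodium DL-lactate. This depletes non-myocytes.
2. **Use that medium until day 40, skipping glucose recovery.** Glucose gives an early advantage in size and force, but the cells later fade and die sooner, especially on stiff substrates. A good material could be wrongly rejected.
3. Seed around day 17, including 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours to aid survival. Refeed on alternate days.
4. Register at least three times the cells you need, and more on stiff gels, because most will be lost.
5. Record saved positions on days 20, 30 and 40 at 1 Hz. Watch for cells outrunning the stimulus, since rate affects force.
6. Report retention with the geometric mean of each cell's force relative to day 20, so that dropout is not mistaken for improvement.
7. On first use, include glucose controls at every stiffness through day 40. The limited evidence concerns polyacrylamide, and experience elsewhere is mixed.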